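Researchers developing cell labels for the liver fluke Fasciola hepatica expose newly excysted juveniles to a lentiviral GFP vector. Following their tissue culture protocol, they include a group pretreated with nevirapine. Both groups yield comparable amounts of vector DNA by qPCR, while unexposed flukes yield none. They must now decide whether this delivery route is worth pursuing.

Abandoning the route now would be premature. In intact schistosome larvae, antiretrovirals can leave provirus signals unchanged despite integration, even when the drug requires no activation. That evidence is slim and may not extend to Fasciola, so transduction and drug sensitivity need separate tests.

Begin with DNase-treated vector and a matched portion heated to 65°C for two hours. Heating should bring early and late cDNA to near background at 24–48 hours. Using two sets of fluke retrotransposon anchors, preamplify vector–host fragments and calculate preamplified copies over copies in equally diluted, unamplified DNA. The active portion should clearly lead.

Next, sequence junctions containing the vector end and at least 30 uniquely mapped fluke bases at mapping quality 30. Discard duplicates, combine sites within 250 bases, and look for the terminal CA directly adjoining fluke DNA. Such junctions and a heat-sensitive signal justify continuing, although GFP expression needs its own assay.

Finally, test several nevirapine doses in flukes, checking the same stocks in mammalian cells. Adopt the drug as a control only if it suppresses independently verified transduction in flukes.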